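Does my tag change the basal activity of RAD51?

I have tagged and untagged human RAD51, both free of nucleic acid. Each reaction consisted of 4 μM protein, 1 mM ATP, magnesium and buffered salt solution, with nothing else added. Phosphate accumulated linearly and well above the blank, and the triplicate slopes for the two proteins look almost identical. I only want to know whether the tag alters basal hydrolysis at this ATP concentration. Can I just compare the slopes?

Most people would subtract the blank, divide each slope by the protein concentration and compare the results, and that is correct here. Matching RAD51 rates become suspect when reactions contain excess ssDNA, which takes wild type beyond its activity peak and can hide another protein's lower turnover. Your reactions contain no DNA, so that cannot happen.

Divide the corrected slopes, in μM per minute, by 4 μM and report the difference with its confidence interval. A narrow interval around zero supports saying that the tag leaves basal hydrolysis essentially unchanged at 1 mM ATP.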